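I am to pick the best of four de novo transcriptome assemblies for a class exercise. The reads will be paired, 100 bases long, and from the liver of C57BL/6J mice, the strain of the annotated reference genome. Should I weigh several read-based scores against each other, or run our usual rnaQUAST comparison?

One evaluation, never varied, makes me pause, since whatever stays fixed can shape an answer unseen. Vaccine testers meet this when antibody potency shifts between rabbit cohorts given the same vaccine, for reasons unknown.

For that to hurt me, a single score would have to stand in for qualities I couldn't observe. That happens without a genome: RSEM-EVAL tends to reward completeness while forgiving duplicates and false joins, and TransRate can rank almost oppositely. Labs differ on this, so there I would check both, along with full-length recovery and redundancy.

But these reads come from the reference strain. I can see which genes were rebuilt and which contigs were wrongly joined, so no read-based score gets to settle the trade-off for me. I'll run rnaQUAST against the mouse genome and annotation, with one 200-base contig minimum, and choose directly from gene recovery and misassemblies.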